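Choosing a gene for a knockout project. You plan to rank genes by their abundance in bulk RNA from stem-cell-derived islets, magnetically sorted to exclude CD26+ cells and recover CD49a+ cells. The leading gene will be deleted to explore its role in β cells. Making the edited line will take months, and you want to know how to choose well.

Stain your fraction for insulin and somatostatin before ranking anything. In one human embryonic line and protocol, δ cells co-purify and can contribute about a sixth of the cells, unrecognized by insulin with glucagon or SLC18A1. Your top gene could be theirs. Carryover differs by laboratory, so count somatostatin-only cells among several hundred nuclei yourself, using unsorted and no-primary controls. If they are plentiful, note their share, mark the data β-enriched, and co-stain candidate proteins with both hormones. Choose a gene whose protein is clearly present in β cells.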